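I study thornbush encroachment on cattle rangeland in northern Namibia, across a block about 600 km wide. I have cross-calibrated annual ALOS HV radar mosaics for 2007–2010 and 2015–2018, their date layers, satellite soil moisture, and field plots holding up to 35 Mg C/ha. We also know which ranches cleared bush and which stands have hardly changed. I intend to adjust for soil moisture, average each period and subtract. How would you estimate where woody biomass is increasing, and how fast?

First compute change for all 16 early–late year pairs, so that the data reveal which acquisitions deserve less weight. Mosaics join paths imaged on different days, and a wetter late pass resembles a strip of encroachment. A 0.5 dB offset mimics about 1.5% annual growth over eight years. Your moisture adjustment may leave such stripes, probably partly because the provider has already adjusted the paths, and averaging only dilutes them.

1. Aggregate to one hectare in linear power. For each pair, calculate 100 × (late − early) / (early × years elapsed).
2. Take a window covering at least three or four paths, initially 240 km across track by 90 km along, so ranch clearing barely affects its statistics.
3. Split each change map within it by days between acquisitions. Each segment represents one path combination.
4. Calculate each segment's first and third quartiles, and the fraction of wooded pixels (above 10 Mg C/ha) exceeding the median change across all pairs.
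5. Flag segments with any statistic outside its 10th–90th percentile range across that window's segments and pairs.
6. Move the window by a third of its width or height and repeat. Mask an area from a pair if more than half its windows flagged it.
7. Average each period's full-resolution backscatter and dates, weighting each year by its surviving pairs at that pixel.
8. Convert to biomass, subtract, and divide by each pixel's interval. Model weighted standard error against backscatter in your stable stands, and propagate it with calibration error.

Confirm that path edges fade, stable stands stay flat and cleared ranches remain visible. Consider dropping widely striped years. The settings come from one woodland region and the advantage over moisture correction is unquantified, so vary the window and percentiles. Your plots are below saturation, roughly 50–75 Mg C/ha, but period-wide bias will go undetected and brief disturbances may be missed.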